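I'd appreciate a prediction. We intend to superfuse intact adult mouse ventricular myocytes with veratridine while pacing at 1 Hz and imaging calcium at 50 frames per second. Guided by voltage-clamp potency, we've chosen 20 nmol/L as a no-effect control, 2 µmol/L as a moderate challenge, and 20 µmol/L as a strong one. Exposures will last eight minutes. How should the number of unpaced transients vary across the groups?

Your labels assume that the cell responds in proportion to the fraction of its target affected. But a process that repeats without fully resetting can turn a barely detectable change into a large one. The entire useful range may then sit at the foot of the molecular dose curve.

Here the repeating process is the heartbeat. Free of the clamp, a cell with a few lingering channel openings probably gains sodium on each cycle, and consequently calcium. Expect your supposed control to be the group with extra transients, which can appear within minutes at 20 nmol/L. Expect both micromolar groups to overload irreversibly and hypercontract. They could even yield fewer countable peaks by the end, falsely suggesting a milder disturbance.

Use vehicle as your negative control, and rebuild the series around 20 nmol/L. The shape of the dose response there isn't established, so explore in small steps, going lower if cells keep shortening and higher if they follow the stimulus faithfully. Count unpaced peaks in the last 50 seconds of each exposure, and note survival alongside. Your working challenge should be one that keeps those events going in cells still viable at eight minutes.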